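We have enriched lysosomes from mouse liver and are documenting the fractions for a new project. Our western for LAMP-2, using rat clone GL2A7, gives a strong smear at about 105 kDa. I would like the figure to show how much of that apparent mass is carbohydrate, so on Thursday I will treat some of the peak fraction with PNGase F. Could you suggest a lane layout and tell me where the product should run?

With GL2A7, expect the treated lane to be empty. The protein should move to roughly 40-50 kDa, but this clone can stop recognizing it after PNGase F. Before Thursday, get an antibody validated on deglycosylated mouse LAMP-2. One against the unglycosylated cytoplasmic tail is a good candidate, provided it recognizes your isoform.

Denature one aliquot, divide it, and incubate both halves identically, adding enzyme to only one. Load three mock/digest pairs. Probe the first with the new antibody, the second with GL2A7, and the third with the LAMP-1 clone C54H11, which tolerates digestion.

Take your figure from the first pair. Mock mass minus digested mass approximates the N-glycans' contribution to apparent size, while O-glycans stay attached.

The evidence for signal loss is thin and comes from fibroblasts, and laboratories disagree, so use the other pairs to check it in liver. If GL2A7 sees only the mock, LAMP-1 shifts strongly, and the new antibody finds the product, your protein survived and GL2A7 failed to bind it.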